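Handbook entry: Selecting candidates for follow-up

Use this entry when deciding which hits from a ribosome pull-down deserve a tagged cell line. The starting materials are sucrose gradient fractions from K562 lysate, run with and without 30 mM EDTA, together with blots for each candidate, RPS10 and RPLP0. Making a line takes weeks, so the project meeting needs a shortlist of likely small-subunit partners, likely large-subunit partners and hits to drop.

These profiles arise when EDTA takes magnesium from ribosomes, separating the subunits and freeing some of their own proteins. Human RPS10 appears to come off almost entirely at this dose, and RPLP0 comes off in part. Ranking hits by resemblance to those markers can therefore favor soluble proteins.

1. Map 18S and 28S rRNA across both gradients before ranking anything. This matters most, because the RNA shows where the subunits actually went.
2. Confirm that polysomes and 80S ribosomes collapsed and that rRNA stayed intact, since incomplete dissociation or degradation would confuse the assignments.
3. Blot all fractions with input, including the loading zone. Expect RPS10 there, away from 18S, but verify this because the supporting evidence covers few conditions.
4. Shortlist hits that accompany ribosomes before treatment and follow one rRNA afterward. Overlap with released RPS10 is no evidence of a small-subunit partner.
5. Mark hits that move from ribosomes to the top as unresolved. Do not drop them on that basis, because authentic subunit proteins can behave identically.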